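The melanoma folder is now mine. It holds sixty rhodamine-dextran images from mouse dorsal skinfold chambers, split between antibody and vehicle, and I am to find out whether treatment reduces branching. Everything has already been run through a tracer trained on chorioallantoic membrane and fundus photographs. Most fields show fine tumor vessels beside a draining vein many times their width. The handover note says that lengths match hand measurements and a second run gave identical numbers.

That draining vein is what catches my attention. A tracer trained on such different photographs may fill it with an imaginary network. Short false links barely affect length, yet counts could be around tenfold too high. That figure is loosely established, so I need my own check. The identical rerun only tells me the software is deterministic.

I will settle whether capillaries count, crop the widest vessels from both groups, and add a fine-vessel region. I will mark all the junctions myself before opening any overlay. Then I will follow each vein at high zoom, expecting a single centerline and one marker at each real fork. False junctions inside the lumen, duplicates, artifacts and misses each get a column.

For those same crops, I will compute automated/manual and plot manual minus automated against their mean, for both branches and length. The ratios must be similar between groups, since an antibody that merely narrows veins could appear to reduce branching. If false junctions are common or uneven, I will trace all sixty by hand, which is about twelve hours of work.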